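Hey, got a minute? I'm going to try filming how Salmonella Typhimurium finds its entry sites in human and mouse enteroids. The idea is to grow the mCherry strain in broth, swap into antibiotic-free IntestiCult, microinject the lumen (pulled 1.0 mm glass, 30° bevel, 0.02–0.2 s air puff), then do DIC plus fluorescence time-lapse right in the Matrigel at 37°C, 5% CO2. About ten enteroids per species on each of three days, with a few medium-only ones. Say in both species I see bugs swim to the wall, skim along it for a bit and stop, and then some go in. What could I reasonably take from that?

Following the bacteria from the broth, I first wonder whether the medium swap or the needle could shear off their flagella. Some damage is possible, but passage through the tip is brief, and it would have to disable much of the population to spoil the experiment. Here the bacteria are seen swimming and skimming. Damage on injection should give poor swimmers from the outset, and it doesn't readily explain active swimming followed by arrest and entry. Flow from the puff should also die away quickly, so independent tracks afterwards are good evidence of motility.

Next they reach the wall. Swimming bacteria tend to be held near surfaces by their motion and the surrounding fluid, so skimming needn't mean that they sense a target. It is still a real way to encounter entry sites. Some stops could reflect trapping in mucus or debris, but that cannot comfortably explain the ones followed by entry at the same spot.

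Then I ask where a bacterium has gone when it appears to go in. In a curved enteroid, it could have slipped above or below the focal plane or into a fold. That may account for individual events, but a red bacterium followed across the apical border in DIC, and remaining in focus within the epithelium, is persuasive. I would score entry where the wall is seen in profile and use a short z-stack for ambiguous cases.

I would take the films as evidence that, in both human and mouse enteroids under these conditions, Salmonella reaches entry sites by swimming to the epithelium, moving along it and stopping, with a subset then invading. That supports a shared sequence of early events. Whether particular sites are actively selected, and whether both species use the same attachment molecules, would take further experiments.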